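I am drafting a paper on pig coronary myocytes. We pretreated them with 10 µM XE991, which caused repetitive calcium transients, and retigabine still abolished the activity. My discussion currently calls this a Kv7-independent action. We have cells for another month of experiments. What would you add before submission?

I would first test whether your pretreatment actually eliminated Kv7 current, because your conclusion depends on it. Transients show only that enough current was lost to excite the cells. That dose leaves about half the current in Kv7.5-containing channels, and retigabine can enlarge this beyond the untreated level. With Kv7.4, block is much deeper and rescue is slight.

Spend the first week profiling KCNQ subunits by quantitative PCR and immunostaining, since composition varies among vessels and cultures.

Reserve the next two weeks for voltage clamp. Measure Kv7 current in vehicle, in XE991, and after adding retigabine, using expressed Kv7.4 as a sensitive reference. Divide the current regained with retigabine by the current lost to XE991. A ratio of one is complete rescue. This check matters because the overshoot evidence comes from transfected Kv7.3/7.5 channels at −20 mV, and reports elsewhere are inconsistent.

Finally, record membrane potential and calcium while increasing block. Repolarization and silencing that weaken together favor Kv7, although additional actions remain possible. Keep your present interpretation if silencing survives demonstrably near-complete block.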